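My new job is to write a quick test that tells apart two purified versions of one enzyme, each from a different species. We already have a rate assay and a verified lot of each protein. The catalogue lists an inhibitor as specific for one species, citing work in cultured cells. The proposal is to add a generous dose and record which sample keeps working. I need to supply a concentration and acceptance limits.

What I need is the size of the selectivity window in our own assay, and a label earned in cells cannot give me that. iFSP1 is the example to remember. It is human-specific in cells, but with purified FSP1, NADH and resazurin, its IC50 is about 0.33 μM for human and 13 μM for mouse. A generous 30 μM suppresses both, so good mouse protein would fail a resistance test, whereas about 2 μM separates them well.

I will therefore titrate both verified lots, holding substrate concentrations fixed because IC50 can depend on them. After subtracting blanks and dividing by the solvent rate, I will fit fraction remaining = 1/[1 + ([I]/IC50)^h], where h is the Hill slope. My test dose will be the square root of the product of the two IC50 values.

The limits will come from independent runs with both references on the plate, and their ranges must not overlap. Binding affinities cannot substitute for those activity measurements. Any lot that lands between the ranges will get a full titration or an intact mass measurement.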